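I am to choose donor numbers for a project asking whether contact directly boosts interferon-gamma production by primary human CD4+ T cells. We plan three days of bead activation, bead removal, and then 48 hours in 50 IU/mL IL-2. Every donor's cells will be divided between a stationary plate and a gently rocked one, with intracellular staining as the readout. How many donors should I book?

The obvious worry is that donors differ widely in cytokine output, but each supplies both arms, so pairing takes care of their differing baselines.

I am less sure what the paired difference means. We are using a lengthy physical treatment to remove one thing, and assuming that the cells otherwise stay as they were. If the treatment also moves their baseline, that bias recurs in every replicate, and more replicates only measure it more precisely.

Our treatment is rocking, and the baseline is activation, which interferon-gamma tends to follow. Less activated rocked cells could give us a convincing deficit that we would wrongly credit entirely to contact.

Prior stimulation and IL-2 are no guarantee, since gentle agitation can lower surface CD25 and ICAM-1 on just such cells. Lost signalling within clusters might explain it, though that is untested. The evidence is thin and labs disagree, so I have no effect size to borrow and must check ours.

I'll book a pilot first, with identical plates, volumes and densities. I'll stain both markers at the split and at 48 hours, recording intensity across all live single cells, and check clustering and viability. For each donor and marker I'll calculate log2(rocked/static), expecting negative values. The mean and spread of those values, alongside the cytokine differences, will set the donor number. If the markers drop, I'll describe the cytokine gap as a joint effect of agitation, contact and activation, and budget cells for a static arm with LFA-1 blocked.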